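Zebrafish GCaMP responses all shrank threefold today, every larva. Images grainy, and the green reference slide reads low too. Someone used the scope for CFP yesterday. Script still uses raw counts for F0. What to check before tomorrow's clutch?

Most likely a CFP filter, dichroic or excitation setting is still in place. The dim slide puts the fault in the scope, and with less signal, the detector offset makes up more of your raw F0, shrinking dF/F.

Check these in order, rereading the slide after each change:

- Restore the GFP path, with excitation at 470 to 490 nm (about 920 nm for two-photon) and emission around 500 to 550 nm. Check the actual cube, and remove any CFP/YFP splitter.
- Compare power, exposure, gain, binning and pinhole with the metadata from your last good session.
- Look for an ND filter left in, a partly closed iris or a port splitting the light.
- Clean the objective and check its immersion and correction collar.

If the slide still reads low, measure power at the objective. Low power points to the source or excitation path, while normal power points to emission or detection.

Fix the script too. Record dark frames at your imaging settings and calculate (F − F0)/(F0 − dark). Doing that on today's data may restore much of the amplitude, though the noise will remain, so flag the session.

Once the slide is back to its usual counts, run one of today's larvae as a final check and save the configuration as a named preset.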